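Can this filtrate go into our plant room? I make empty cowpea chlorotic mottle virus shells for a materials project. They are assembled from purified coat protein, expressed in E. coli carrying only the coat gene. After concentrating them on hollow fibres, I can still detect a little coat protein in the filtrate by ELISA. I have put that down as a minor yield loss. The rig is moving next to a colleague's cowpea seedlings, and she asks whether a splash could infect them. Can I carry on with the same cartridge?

Yes, carry on. The deciding detail is that your shells come from the coat gene alone. The viral genes needed for replication were never in the preparation, so neither side of the membrane holds anything that could start an infection.

Your colleague's concern would be justified if you were filtering sap from infected plants. Pores vary around their rating, and some whole virions can cross a membrane that ought to stop them. With a heavily loaded feed, even a few percent may cause about as much disease as the unfiltered material. You would then inoculate susceptible plants with filtrate, alongside feed and buffer controls, and tighten the cutoff until the filtrate stopped infecting them.

In your case, the ELISA may be seeing loose subunits or intact shells, and either is simply lost product. Work out the fraction lost as (filtrate concentration × filtrate volume)/(feed concentration × feed volume). If you can afford that loss, keep the cartridge and handle spills and waste under your normal laboratory rules. You do not need a plant inoculation test.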